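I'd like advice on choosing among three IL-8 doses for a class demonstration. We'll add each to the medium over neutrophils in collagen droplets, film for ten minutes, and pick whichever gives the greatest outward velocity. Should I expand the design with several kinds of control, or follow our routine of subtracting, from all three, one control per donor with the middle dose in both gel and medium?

Your reference receives the stimulus, which raises the question of whether it responds in the direction you're measuring. If so, subtraction takes away part of the real effect.

That can happen in these droplets. Cells drift slightly outward despite equal additions, possibly because collagen adsorbs attractant, so the corrected velocities may all understate chemotaxis. This would matter if you wanted its absolute size or were deciding whether it occurs.

However, you only want a winner, and within each donor the same number comes off all three velocities. Their order and the gaps between them stay exactly as they were. Keep your routine, use one analysis window throughout, and choose the dose with the highest mean corrected velocity across donors.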